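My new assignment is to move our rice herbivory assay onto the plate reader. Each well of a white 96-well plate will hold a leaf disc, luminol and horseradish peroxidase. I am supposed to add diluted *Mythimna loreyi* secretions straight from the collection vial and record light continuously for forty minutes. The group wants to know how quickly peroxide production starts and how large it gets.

The secretions will share a well with the detection reaction throughout the run. That worries me, because even one part in 500 cuts luminol emission, and a flat trace could conceal active discs. I cannot dilute the inhibitor without diluting the elicitor, and I have little reason to trust heating.

I'll therefore spin out debris and dialyze the secretions across a 3.5 kDa membrane, changing the cold water several times overnight. Rested discs will get the retained portion at 1:100, adjusted for its change in volume. I'll also record a baseline, include water wells and extend the run to five hours.

Those doses and times come from tube measurements, so I must check the plate chemistry myself. In wells without discs, I'll read water, crude secretions and dialyzed secretions five minutes after adding either no peroxide or 2 µM H2O2. Recovery is (spiked sample − unspiked sample) / (spiked water − unspiked water). If the dialyzed value falls far short of one, I'll continue dialysis and match my standards to that material. Finally, I'll verify that discs still respond, since small elicitors can be lost.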